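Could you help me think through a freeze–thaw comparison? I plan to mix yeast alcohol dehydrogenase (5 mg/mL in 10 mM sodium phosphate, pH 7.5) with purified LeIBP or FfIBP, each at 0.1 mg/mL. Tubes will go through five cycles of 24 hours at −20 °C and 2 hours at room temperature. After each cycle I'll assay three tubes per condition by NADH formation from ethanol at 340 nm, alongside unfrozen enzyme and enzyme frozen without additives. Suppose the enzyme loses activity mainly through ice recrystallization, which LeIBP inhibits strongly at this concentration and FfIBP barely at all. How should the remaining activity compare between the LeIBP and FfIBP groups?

Let's put the two tubes side by side and ask what differs besides recrystallization inhibition. Both contain the same enzyme, buffer and mass of added protein. Compared with the additive-free tube, though, both have extra protein, which could protect the enzyme by occupying damaging ice, air or tube surfaces. Could that masquerade as specific protection?

We are adding 0.1 mg/mL to 5 mg/mL, so total protein rises by only 2%. Carrier effects matter most for dilute enzymes, and this one already supplies its own carrier. Ice-binding proteins do concentrate at ice surfaces, but both additives bind ice and are similar in size. To explain a substantial gap, LeIBP would need a much stronger nonspecific effect than FfIBP at that small dose, which is unlikely. FfIBP therefore makes a useful protein-matched comparison.

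Next we have the buffer. Sodium phosphate can acidify on freezing as the dibasic salt crystallizes, and we should check whether that really cancels between tubes. The additives provide little buffering, so provided their stocks are in the same buffer, with no glycerol carried over, both groups should experience similar acidification. It could hide the difference if it destroyed most of the activity in both, but we have taken recrystallization to be the main cause of loss. It should therefore contribute only some shared background damage.

So we should expect the LeIBP group to retain more activity than the FfIBP group, with the gap generally growing over the cycles as long as appreciable activity remains. FfIBP should lie close to the enzyme frozen without additives, while LeIBP should lie nearer the unfrozen control, though it may still lose some activity. FfIBP's stronger thermal hysteresis will not rescue it, because the tubes freeze at −20 °C regardless, and what matters here is limiting the subsequent growth of the crystals.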